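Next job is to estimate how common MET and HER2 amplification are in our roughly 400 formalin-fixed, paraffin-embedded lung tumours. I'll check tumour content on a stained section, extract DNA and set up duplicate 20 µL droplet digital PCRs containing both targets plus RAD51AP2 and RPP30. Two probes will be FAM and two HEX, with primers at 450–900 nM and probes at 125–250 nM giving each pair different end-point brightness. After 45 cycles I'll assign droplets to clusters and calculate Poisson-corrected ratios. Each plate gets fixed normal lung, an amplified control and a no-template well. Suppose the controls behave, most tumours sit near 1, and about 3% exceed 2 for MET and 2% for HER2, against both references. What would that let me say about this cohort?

Droplet digital PCR counts positive and negative partitions, so a ratio depends on assigning droplets correctly and is fairly tolerant of differences in amplification efficiency. Two assays can share a dye when their end-point brightness differs. Fixation damage can produce intermediate droplets, which might move counts from a bright cluster into a dim one. To create false amplification, though, that would have to roughly double the ratio against two separate references. With fixed normal lung behaving and most tumours near 1, it is an unlikely explanation, and agreement between references also argues against loss of one reference locus.

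The result would show that both amplifications are uncommon in this cohort. MET amplification would be present in about 12 of 400 tumours, or 3% (95% interval roughly 1.5 to 5%), and HER2 amplification in about 8, or 2% (roughly 1 to 4%). Those counts are too close to rank the two. I would report them as the prevalence of amplification at a ratio above 2, alongside the recorded tumour content.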